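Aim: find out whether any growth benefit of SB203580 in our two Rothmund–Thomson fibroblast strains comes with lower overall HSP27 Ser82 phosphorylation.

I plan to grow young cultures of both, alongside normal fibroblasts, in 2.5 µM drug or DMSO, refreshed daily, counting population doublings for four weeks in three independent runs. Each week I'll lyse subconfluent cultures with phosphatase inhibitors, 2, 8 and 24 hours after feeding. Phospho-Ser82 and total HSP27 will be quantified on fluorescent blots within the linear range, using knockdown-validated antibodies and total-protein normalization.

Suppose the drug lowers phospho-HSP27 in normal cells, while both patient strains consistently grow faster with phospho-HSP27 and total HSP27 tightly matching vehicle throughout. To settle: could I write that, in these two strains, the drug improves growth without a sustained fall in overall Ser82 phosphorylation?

Picturing a fibroblast through one feeding cycle, I see it receive fresh medium and inhibitor together. The medium may briefly stimulate p38, while the drug enters and restrains signaling through MK2 to HSP27. Existing phosphate then turns over, and inhibition might fade as the cell adapts or the drug is lost. A single sample taken the next day could miss hours of suppression. Sampling at 2, 8 and 24 hours every week covers that possibility well, and a brief dip between samples would not count as sustained.

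Then the cell is harvested. SB203580 binds reversibly, so a long, warm wash or trypsinization could release p38 just as handling stresses the cell, restoring phosphorylation within minutes. But the plan is to lyse cultures with phosphatase inhibitors, and normal cells still show the decrease. For harvesting to explain the result, rebound would have to occur only in the patient strains and land repeatedly on the vehicle value. I find that unlikely.

I also wonder whether the treated cells are in a different state when sampled. Faster growth could crowd them, while vehicle cultures could accumulate large, senescent cells with altered HSP27 content. Starting young and harvesting subconfluent limits both effects, and unchanged total HSP27 argues against a shift in abundance hiding a lower phosphorylated fraction. A nonspecific or saturated band could also look constant, but validated antibodies and measurement within the linear range address that.

Finally, the drug could promote growth through another kinase or another p38 substrate, while a different enzyme maintains Ser82 phosphorylation. A small pool of HSP27 could also change without moving the total. Neither possibility contradicts a statement about overall phosphorylation, which makes no claim that the benefit is independent of p38.

I would go ahead as planned and, given those results, write the sentence as proposed. I am fairly confident that the risk of having missed a sustained, substantial fall is low, and the wording already confines the conclusion to these two strains.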